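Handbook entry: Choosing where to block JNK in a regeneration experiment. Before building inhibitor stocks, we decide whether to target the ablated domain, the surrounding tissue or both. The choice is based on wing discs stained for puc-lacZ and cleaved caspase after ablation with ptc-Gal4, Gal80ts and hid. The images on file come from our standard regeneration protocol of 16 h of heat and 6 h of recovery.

1. Do not exclude dying cells on the strength of the archived images. Cells far into apoptosis lose the reporter, so that schedule favors survivors and could send months of crosses toward an incomplete target.
2. Remap with 6 h at 30 °C and 6 h at 18 °C, using larvae reared at 18 °C. Killing will be lighter, but both dying and surviving cells can show their response.
3. Include a shifted control without hid for the baseline, and a sample without recovery to show the starting state. Expect little induction in the latter, since the reporter trails caspase by hours.
4. Verify the timing yourself, as it rests on limited qualitative evidence. Prolong recovery when only caspase has risen, and trim the pulse when widespread death leaves only survivors labeled.
5. Add GFP to mark the driver domain, because labeled survivors may lie within it and be responding to their own Hid.
6. Build stocks to test each domain that responds. The map identifies candidates, and inhibition tests whether regeneration needs them.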